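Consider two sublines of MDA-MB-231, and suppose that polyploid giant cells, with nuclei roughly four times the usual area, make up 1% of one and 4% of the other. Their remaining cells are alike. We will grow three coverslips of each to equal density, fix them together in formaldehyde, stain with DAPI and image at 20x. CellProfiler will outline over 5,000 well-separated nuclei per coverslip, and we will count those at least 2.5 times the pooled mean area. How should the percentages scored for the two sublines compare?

Suppose the percentages came out wrong although staining and outlines looked acceptable. The unseen step would have to be the link between measured area and cell class. Differences in DAPI binding might seem a candidate, but they chiefly alter brightness, whereas the score uses area. To cross the cutoff, an ordinary nucleus would need its outline widened by more than 60% in diameter. Staining differences among coverslips processed together might move an edge by a pixel or so, which is far too little.

The cutoff itself is the next suspect, because giant nuclei raise the mean. Taking ordinary area as 1, the subline means are 1.03 and 1.12, so the pooled mean is about 1.075 and the shared cutoff about 2.7. That lies well above ordinary nuclei, including most in G2, and well below giants at about 4. A small tail of either population might be misclassified, slightly compressing the ratio, but erasing the difference would require extensive overlap.

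Finally, segmentation could split or exclude some large nuclei. With an object size range that admits them, such losses should be modest, and they would remove a similar proportion in both sublines, preserving the ratio.

None of these routes to failure is likely here. The scores should be close to 1% and 4%, or roughly 50 and 200 giant nuclei per 5,000, giving an approximately fourfold difference that the planned measurement will readily resolve.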